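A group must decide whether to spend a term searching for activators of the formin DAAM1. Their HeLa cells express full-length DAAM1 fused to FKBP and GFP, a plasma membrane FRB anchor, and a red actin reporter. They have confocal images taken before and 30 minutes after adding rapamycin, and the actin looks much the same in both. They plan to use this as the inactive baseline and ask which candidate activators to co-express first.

Work out what produces that baseline before choosing candidates.

Extra edge actin requires both delivery of DAAM1 and activity after delivery. Rapamycin captures only molecules that diffuse to FRB, so, with anchor in excess:

delivery rate ≈ capture constant × free DAAM1 concentration.

Actin appears to retain DAAM1, keeping the free concentration low. Unchanged actin is therefore expected even from an active formin. Compensating with time takes most of a day and is toxic, so increase the free pool instead.

Removing filaments does this. Apply 500 nM latrunculin A with 1 µM rapamycin for about 15–20 minutes, imaging every minute until micron-sized actin nodes appear and DAAM1 reaches the membrane.

Activity can show only once polymerization resumes. Hence, wash three times within about three minutes in warm medium containing 1 µM rapamycin, and image immediately. Compare edge and central actin with cells pulsed and washed without rapamycin.

If the edge gains while the center loses, the supposedly inactive baseline needs no added activator. Evidence for this approach is limited, so run that comparison before committing the term.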